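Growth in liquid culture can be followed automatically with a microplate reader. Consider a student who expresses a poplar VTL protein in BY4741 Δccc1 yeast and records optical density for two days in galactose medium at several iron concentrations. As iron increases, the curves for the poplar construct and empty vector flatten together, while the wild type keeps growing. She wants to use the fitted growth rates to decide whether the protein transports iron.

Precise curve fitting cannot recover a growth benefit that the host does not display. VTL proteins that rescue Δccc1 in DY150, a W303 derivative, can give no rescue in BY4741, and additional wells all share that limitation. Begin such experiments in DY150 Δccc1, and repeat any BY4741 negative there before interpreting it. Compare the candidate with empty vector, with and without added iron, using wild-type and VIT1 controls of matching background. Evidence for this effect is sparse, so only the repeat will show whether it affects the poplar protein.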